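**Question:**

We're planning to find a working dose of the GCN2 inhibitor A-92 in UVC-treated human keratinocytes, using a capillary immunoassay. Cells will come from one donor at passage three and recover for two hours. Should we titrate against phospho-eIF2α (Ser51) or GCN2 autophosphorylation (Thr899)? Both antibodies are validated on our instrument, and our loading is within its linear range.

**Best answer:** Antibodies often transfer badly from blots to capillaries, but yours are already validated. I'd ask instead whether both signals fall in step with enzyme activity. An output that is maximal with only a little enzyme working hides inhibition, however linear the detector. Bacterial sensor kinases show this well: a badly weakened mutant can still control a reporter gene normally, so an important residue gets dismissed.

You might therefore distrust the downstream marker, but with A-92 the stubborn one can be the kinase's own site. In irradiated U2OS cells, Thr899 can remain strong at doses that block eIF2α phosphorylation. One untested idea is that self-phosphorylation gets by on leftover activity. If keratinocytes behave likewise, Thr899 would make the drug seem weak and push you into overdosing. Labs disagree and your cells are different, so check by running both antibodies in the pilot.

Let phospho-eIF2α decide, normalised to total eIF2α. Test vehicle and five doubling doses starting at 1.25 µM, each with and without UVC. You need the drug-only samples because high doses can induce Ser51 phosphorylation themselves. Other kinases also act there, so if irradiated GCN2-knockdown cells stay above baseline, make their level your target. Use the lowest dose that reaches the target without raising the signal in unstressed cells, even if plenty of phospho-GCN2 remains.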